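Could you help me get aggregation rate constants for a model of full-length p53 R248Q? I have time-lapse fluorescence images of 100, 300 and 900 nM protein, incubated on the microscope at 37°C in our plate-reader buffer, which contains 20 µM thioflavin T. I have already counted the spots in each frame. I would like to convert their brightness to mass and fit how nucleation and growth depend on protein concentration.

Plan to repeat the time courses with about 1 µM thioflavin T before fitting. As little as 10 µM can inhibit the assembly of dilute p53, so your constants could describe a suppressed reaction. Your dye excess also ranges from about 20-fold to 200-fold, which could distort the concentration dependence. There is no established correction factor.

First, incubate your lowest measurably aggregating protein concentration with 0, 0.5, 1, 5, 10 and 20 µM dye. Equalize the dye at the endpoint, then compare particle counts, areas and intensities. Use the lowest concentration that allows live detection and matches the dye-free reaction for the whole new series.

Next, average about 50 frames of 50 ms per field and locate particles with a bandpass filter. Sum (I − B)/B over each particle, where I is pixel intensity and B is background.

Finally, measure the remaining soluble protein and calibrate fluorescence against the initial concentration minus the soluble concentration. Particles seen below the solubility limit may be soluble oligomers, so exclude them from the fit for mature aggregates.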